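BioID is meant to list a protein's neighbours, using an attached enzyme that marks them with biotin. To appear, though, a neighbour must also accept the mark. Some hardly do, possibly because few of their lysines are accessible, and they get left off the list.

Phage host lists have similar gaps. A phage may reproduce in a bacterium yet fail to spread through agar well enough to leave a visible plaque. Its numbers rise in broth while the plate suggests a non-host. In both methods, a negative could mean failure at either of two things, only one of which matters.

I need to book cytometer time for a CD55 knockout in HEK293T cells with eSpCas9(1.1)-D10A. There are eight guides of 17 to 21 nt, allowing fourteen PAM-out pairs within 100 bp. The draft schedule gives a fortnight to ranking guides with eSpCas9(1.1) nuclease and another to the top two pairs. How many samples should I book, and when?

My first fortnight would produce equally ambiguous negatives. I need nicking, my equivalent of proximity or phage reproduction, but would see only complete breaks. Guides that do badly with the nuclease, extended and truncated ones included, can succeed in nickase pairs, possibly because RuvC cutting is unnecessary or a partner compensates. No amount of replication would recover a pair I had already excluded.

I'll therefore begin with all fourteen pairs and the nickase. Adding eight single-guide controls and one non-targeting control makes 23 conditions, or 69 samples across three independent replicates. Each needs reading around day 3 for transfection and day 10 for knockout. The second fortnight goes to repeating the leaders and sequencing across both nicks.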